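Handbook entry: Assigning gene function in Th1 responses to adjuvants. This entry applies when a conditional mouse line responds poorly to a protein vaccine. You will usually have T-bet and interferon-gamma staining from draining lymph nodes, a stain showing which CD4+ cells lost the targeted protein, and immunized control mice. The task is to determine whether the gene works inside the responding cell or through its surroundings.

1. Check undeleted cells against the control mice. Interferon-gamma from responders reinforces T-bet, so a mutant majority may drag intact neighbors down. If both populations are impaired, their similarity cannot exclude an intrinsic role.
2. Decide the question with mixed marrow chimeras, because added competent cells can restore the signal. Give irradiated CD45.1 mice equal doses of CD45.1/CD45.2 control and CD45.2 mutant marrow. The competent fraction is one minus the product of mutant share and deletion efficiency.
3. Leave at least eight weeks before immunizing, so that T cells can repopulate.
4. Confirm that control donor cells respond about as well as in control-only chimeras. Otherwise, cut the mutant share, since shared failure is uninformative.
5. Exclude host cells and compare donor frequencies of T-bet+ interferon-gamma+ cells with a paired test, since each pair shares one environment. A persistent mutant deficit is intrinsic, whereas full recovery suggests an environmental cause.

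This reasoning comes from limited Th2 evidence, and other cells also supply interferon-gamma. Step 1 checks whether the concern applies to your line.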